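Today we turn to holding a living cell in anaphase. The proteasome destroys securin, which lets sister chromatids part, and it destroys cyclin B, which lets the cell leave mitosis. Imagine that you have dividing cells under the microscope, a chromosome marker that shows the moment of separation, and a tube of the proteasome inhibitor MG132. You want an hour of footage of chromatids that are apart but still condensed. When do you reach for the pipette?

That depends on how long your cells take to respond. In human U2OS or RPE1 cells, pipette in 20 µM at separation or a minute or two earlier. Try that in fly S2 cells and they will finish mitosis before inhibition takes hold. They need the drug about 30–60 minutes ahead, and nobody can predict separation that early. You therefore mark plenty of metaphase cells, treat the whole dish, and keep whichever ones separate 30–60 minutes later. That interval comes from few cells, so check it against your own first movies.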